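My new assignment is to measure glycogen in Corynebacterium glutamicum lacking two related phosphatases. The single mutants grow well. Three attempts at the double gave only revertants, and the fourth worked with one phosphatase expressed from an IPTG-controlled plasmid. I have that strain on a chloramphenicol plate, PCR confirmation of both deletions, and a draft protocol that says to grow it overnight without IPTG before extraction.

Those revertants are weak grounds for keeping the plasmid. A favoured crossover or a slight fitness cost would give the same outcome. And if the draft protocol gave single-mutant glycogen levels, I couldn't distinguish a real result from leftover phosphatase. Chloramphenicol might disturb carbon storage too.

So this week goes to curing. I'll freeze a stock and run four lines in BHI without drug or IPTG, transferring at 1:1,000 daily, plus wild type with the plasmid as a loss control. Colonies from each day get patched with and without chloramphenicol. The first sensitive ones get PCR for both deletions, the backbone and the inside of the supplied gene.

I need genomes from the parent, today's strain and the cured isolates, since all four lines could share an old mutation. If one appears, I'll express the intact gene and look for impaired growth, then disrupt it in the parent and measure glycogen.

The real assay is glycogen plus growth curves for wild type, singles and double, all free of plasmid and additives.

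I can't assume this pair is dispensable. If only the control cures, or my isolates are very sick or suppressed, I'll deplete and blot for what remains.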